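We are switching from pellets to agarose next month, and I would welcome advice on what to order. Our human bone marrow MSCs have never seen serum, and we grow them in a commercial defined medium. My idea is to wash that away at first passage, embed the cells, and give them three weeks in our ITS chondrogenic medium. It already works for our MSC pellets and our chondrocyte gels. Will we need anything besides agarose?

Order extra expansion medium, because you should keep a little in the induction mix for all three weeks. Once dispersed in agarose, MSCs like yours may be dying by day 10 on ITS chondrogenic medium alone. Both of your successful cultures tolerate that medium, so they cannot predict this.

Start with 5 mL of expansion medium per 100 mL of finished induction medium. With SPE-IV, that proportion maintains viability and lets differentiation proceed, although the evidence is from just one laboratory. If your product differs, bracket the dose, for example with 0, 2.5, 5 and 10%. Buying ITS+ for its albumin is no sure shortcut, as the helpful component has not been identified.

Refresh each mixture daily for three days and every two to four days from then on. You will need a live/dead kit to compare undigested gels around day 10. Also get agarase, a fixable viability dye and a procollagen IIB antibody for intracellular flow cytometry on day 21. Adopt a dose that gives both good survival and a high IIB-positive fraction among live cells.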